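A screen of bacterial mutants in mosquito larvae is meant to reveal which microbial pathways help the insects develop. Add the bacteria generously, though, and defective mutants can look perfectly adequate. Larvae digest bacteria, so the starting dose probably feeds them what the missing pathway would have provided.

The general point is that an ingredient included to make an experiment work can also deliver the very thing you meant to withhold. Now let's change organisms.

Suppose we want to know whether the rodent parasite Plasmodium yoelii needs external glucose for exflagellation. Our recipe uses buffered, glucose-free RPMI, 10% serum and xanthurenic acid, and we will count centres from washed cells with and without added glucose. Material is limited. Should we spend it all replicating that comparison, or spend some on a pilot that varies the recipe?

Notice that we too have a rich ingredient, there to keep things working, which could fill the gap we are creating. Serum corresponds to the inoculum, and its glucose to the nutrients in those bacteria. Replication might just make us confident, wrongly, that external sugar is dispensable.

So run the pilot, guided by what is known in P. falciparum. There, 10% serum supplies enough glucose for full exflagellation. Yet removing serum makes the response erratic even with glucose, apparently because another component matters. Human serum at 0.1% solves both problems, adding about 5 µM glucose where half-maximal activity takes around 100 µM.

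We can't assume those numbers for P. yoelii. Try 10%, 2%, 0.1% and no serum, in washes and activation alike, with and without 2 g/L glucose, on three independent preparations. Seek a level giving dependable, full counts with glucose and none without.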